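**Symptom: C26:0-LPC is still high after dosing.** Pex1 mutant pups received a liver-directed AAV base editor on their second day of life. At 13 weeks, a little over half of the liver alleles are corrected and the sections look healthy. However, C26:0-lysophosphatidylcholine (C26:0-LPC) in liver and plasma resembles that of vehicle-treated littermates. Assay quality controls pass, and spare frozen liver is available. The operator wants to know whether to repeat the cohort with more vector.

**Cause:** This pattern arises because C26:0-LPC is a minor pool whose level reflects phospholipid production, remodeling, removal and possibly input from unedited tissues. It can hold at untreated levels for months while the liver clears most of its excess C26:0. Which process sustains it is unknown, and more vector is unlikely to lower it.

**Action:**

1. Hydrolyze some spare liver and measure total C26:0, which should be close to wild type.
2. Measure hepatic C27 bile acid intermediates and the diet-derived phytanic and pristanic acids. These should normalize. Avoid relying on total plasma C26:0, which falls only mildly.
3. Where age-matched controls separate, compute rescue as (vehicle − treated)/(vehicle − wild type), with a confidence interval.
4. Examine the peroxisomal membrane protein ABCD3.

If these readouts have recovered, accept the liver correction and report LPC as unchanged. If they remain abnormal too, investigate inadequate correction before repeating the cohort.

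**Limits:** Experience extends only to about 16 weeks in one model. Later sampling is needed to learn whether the elevation lasts, and it should not be assumed harmless.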